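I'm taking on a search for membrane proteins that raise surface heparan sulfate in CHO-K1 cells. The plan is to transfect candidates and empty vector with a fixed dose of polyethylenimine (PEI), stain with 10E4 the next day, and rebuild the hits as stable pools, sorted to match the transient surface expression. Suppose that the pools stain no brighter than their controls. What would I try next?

Everyone's first thought would be weaker expression in the pools, but sorting to the transient level takes care of that.

The two stages differ in another way: only the first is read soon after exposure to an agent that can disturb the measured quantity. A screen run during a disturbance picks up both things that raise the baseline and things that blunt the disturbance. The second sort have nothing to show once it has passed.

PEI attaches to heparan sulfate proteoglycans and promotes their entry into the cell. In HEK293T cells, ephrin-B1 looks like an enhancer after PEI delivery, probably because it reduces that loss. That's one protein in a different line, so for CHO-K1 I have only a suspicion. If it holds, my transient ratios would be inflated by depleted controls, the pools would be telling the truth, and I could waste months picking clones.

Fixing the PEI dose wouldn't have prevented this, since a hit could change how much gets lost. I'd go back to the transient assay and run each hit, vector and an unrelated membrane protein with both PEI and Lipofectamine, collecting them alongside untreated cells without trypsin. Vector against untreated comes first: that should tell me whether PEI depletes these cells and whether the lipid leaves them alone. If both deplete, I'll try electroporation. After confirming similar expression, I'll compare hit-to-vector ratios between reagents. Hits that exceed untreated cells with both stay in the search, and those that only recover ground under PEI get recorded as PEI-dependent.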